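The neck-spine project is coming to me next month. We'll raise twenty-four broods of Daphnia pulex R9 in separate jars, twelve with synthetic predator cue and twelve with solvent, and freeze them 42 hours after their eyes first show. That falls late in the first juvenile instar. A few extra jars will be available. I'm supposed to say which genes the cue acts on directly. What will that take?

Each jar's counts will reflect both its treatment and the state of its brood at freezing. In R9 at 42 hours, broods divide into two expression groups that lie further apart than cue and control do. One is lower in chitin synthase 1 (kkv) and neverland1 (nvd1), which climb before a molt, so my best guess is that it is running behind. Controls land in either group. If my cue jars happen to crowd into one, I could credit the cue with the group difference.

Above all, then, I need one library per brood, because pooling would hide this. I'll plot principal components from the 500 most variable genes and color the points by kkv, nvd1 and treatment in turn.

If the markers look alike throughout, I'll run the ordinary analysis. I won't discard a cluster merely for standing apart, since it could be the response I'm after.

If the markers follow a split or gradient, with overlapping levels in the two treatments, I'll do three things.

1. Where the groups are distinct, I'll work inside one that has replicates of both treatments, at some cost in power.
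2. I'll take the variance-stabilized counts of the two markers and use their first principal component as each brood's score. With just one stage, I needn't regress stage out of it.
3. I'll compare the count models `~ score + treatment` and `~ score` by likelihood-ratio test.

I have no assurance that this beats the plain analysis, and it can strip out real responses, so both gene lists go in my report.

If marker levels don't overlap at all between treatments, the counts can't tell shifted timing from direct action. Before correcting anything, I'd try recording when spare cue and solvent broods molt.

A total effect at 42 hours, timing included, would call for all randomized broods unadjusted. My question is narrower, so I'll book twenty-four libraries and reserve the extra jars.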